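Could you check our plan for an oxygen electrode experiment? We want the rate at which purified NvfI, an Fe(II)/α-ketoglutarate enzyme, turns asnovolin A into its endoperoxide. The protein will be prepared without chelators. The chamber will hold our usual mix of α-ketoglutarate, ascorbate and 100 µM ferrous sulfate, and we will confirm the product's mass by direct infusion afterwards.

Most people would start with that mix, but with 100 µM Fe(II), NvfI gives an isomer of the endoperoxide, and your mass check would pass it. Free iron may rearrange the finished peroxide, or the extra iron may alter the reaction inside the enzyme. Without the supplement, the metal already present supports catalysis and the endoperoxide is the major product. Replace direct infusion with LC–MS, compare retention times from parallel reactions with and without added iron, and record your rates with no ferrous sulfate in the chamber.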